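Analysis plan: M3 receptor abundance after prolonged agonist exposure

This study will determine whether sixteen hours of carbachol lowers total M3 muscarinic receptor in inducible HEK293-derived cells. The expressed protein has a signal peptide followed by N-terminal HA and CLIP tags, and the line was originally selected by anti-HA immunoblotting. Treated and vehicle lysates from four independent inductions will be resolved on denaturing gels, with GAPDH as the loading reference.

The primary outcome will be background-subtracted (mature + immature) / GAPDH, with receptor detected by anti-SNAP/CLIP and expressed relative to paired vehicle. Anti-HA may report only the minor immature pool, concealing loss of mature, N-glycosylated receptor. Bands must be absent from parental cells. The mature band will be defined on the anti-SNAP/CLIP blot by its replacement with a faster band when about 6 µM tunicamycin is present throughout induction. Because this concern derives from one construct and antibody, duplicate blots will test whether our anti-HA shows both forms.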